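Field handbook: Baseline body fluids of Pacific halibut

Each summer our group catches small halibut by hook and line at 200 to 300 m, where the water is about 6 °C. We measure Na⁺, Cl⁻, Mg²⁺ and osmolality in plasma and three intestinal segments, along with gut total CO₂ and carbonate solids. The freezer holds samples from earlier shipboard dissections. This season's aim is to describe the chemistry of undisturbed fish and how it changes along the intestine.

1. Reserve most fish for recovery, placing them straight into aerated seawater at 6 °C. This step matters most. A brief haul probably pushes seawater into the gut even though halibut lack a swim bladder. It raises anterior NaCl and osmolality and lowers Mg²⁺, so immediate dissection can show a false absorption gradient.

2. Dissect a comparison group aboard. These fish, like the archived samples, represent the post-capture condition. They appear adequate for total CO₂ and for carbonate mass and mineral composition.

3. Hold the others quietly at 6 °C, monitor survival, and sample on dates spread from about nine days to seven weeks. No minimum has been established, so a plateau is your evidence of recovery.

4. Allow at least four days without food or handling before sampling, because both can disturb the fluids. Log gut contents for all fish, since feeding differs between groups.

5. Take blood, euthanise, isolate the three segments and remove solids from each fluid. Follow one procedure at sea and ashore so that processing cannot create a group difference.

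6. Model group, segment and their interaction, including fish identity because segments from one animal are related. The interaction tests whether the profile changes with recovery.

7. Compare gut and plasma osmolality within each fish, since they nearly coincide at rest. Flag an anterior excess near 100 mOsm/kg with high Na⁺ and low Mg²⁺. Tight replicates do not clear fish that were all hauled alike.

8. Calculate (deck − recovered)/(seawater − recovered) for anterior Na⁺ to gauge roughly what fraction of the deck fluid was seawater.

9. To assess stress, chase some recovered fish through increasingly warm water for the haul time. Expect only part of the plasma rise. Dragging is absent and the gut response is untested, so collect gut fluid where numbers allow.

10. Report recovered values as the resting estimate. State that a depth effect remains possible, because our tanks are unpressurised.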